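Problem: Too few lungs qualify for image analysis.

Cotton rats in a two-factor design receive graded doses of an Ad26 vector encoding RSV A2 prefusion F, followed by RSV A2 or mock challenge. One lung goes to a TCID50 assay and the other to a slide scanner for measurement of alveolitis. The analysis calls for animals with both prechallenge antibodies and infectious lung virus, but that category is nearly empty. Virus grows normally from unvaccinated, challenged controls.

Cause: Nearly any animal that seroconverts to this vaccine has lungs protected against A2. Tenfold more inoculum barely changes that and tends to raise background alveolitis.

Remedy: Change the strain and vaccine dose together.

1. Pilot two- to threefold dose steps around 2×10⁵ to 6×10⁵ viral particles, favoring the low end and seeking about three quarters seroconversion. The window rests on one vaccine and one B strain. From 10⁶ particles upward, expect cross-protection.
2. At seven weeks, give the standard 10⁵ pfu of RSV B Wash 18537. Harvest five days later.
3. Divide the qualifying lungs needed by the pilot's qualifying fraction, and add spares. Retain protective-dose groups, since pathology can occur without culturable virus.
4. Count binding or neutralizing antibodies as seropositivity. Analyze seronegative infected, seropositive infected and seropositive protected animals separately.
5. Compare each with formalin-inactivated vaccine, mock vaccination and prior infection controls, after confirming that the first has significantly more alveolitis than the other two.

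Even clean scans cannot exclude risk in infants.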